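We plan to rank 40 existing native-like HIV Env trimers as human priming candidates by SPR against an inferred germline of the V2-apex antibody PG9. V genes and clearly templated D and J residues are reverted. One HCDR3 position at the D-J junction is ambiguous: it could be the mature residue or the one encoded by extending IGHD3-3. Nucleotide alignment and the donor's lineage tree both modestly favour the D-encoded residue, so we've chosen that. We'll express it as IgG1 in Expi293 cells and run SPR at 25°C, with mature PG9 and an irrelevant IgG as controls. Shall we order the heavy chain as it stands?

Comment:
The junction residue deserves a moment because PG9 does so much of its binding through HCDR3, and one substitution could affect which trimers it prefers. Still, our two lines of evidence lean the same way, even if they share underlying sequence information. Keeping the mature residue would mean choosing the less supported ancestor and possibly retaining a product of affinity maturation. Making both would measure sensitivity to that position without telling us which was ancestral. But is ancestry what this screen needs? The antibody stands in for naive B cells in future vaccine recipients, who will never inherit this donor's rearrangement. Their junctions vary, yet some residues will be more frequent than others, depending on how D is trimmed, what nucleotides are added and how much J survives. Nothing restricts the commonest to our two options. A trimer that depends on an unusual residue could top our list and engage few human precursors.

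So we won't order yet. We'll build a search pattern from the D motif through the J-encoded end of HCDR3, with fixed spacing and a wildcard at this position, and run it against deep repertoires from several unexposed donors, starting at PG9's loop length. We'll tally all twenty amino acids, counting each clonotype once per donor, and order the most frequent even if it binds less well. If the counts are sparse or nearly tied, we'll report the choice as uncertain.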